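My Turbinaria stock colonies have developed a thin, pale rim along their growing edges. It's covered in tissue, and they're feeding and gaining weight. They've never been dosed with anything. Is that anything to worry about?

That sounds like a normal growth margin. Turbinaria extends along the edge of the plate, and new tissue there has few symbionts at first, so the white skeleton shows through. It colours up as the algae populate it, while a fresh pale rim forms further out. Intact tissue, feeding and weight gain all point to healthy colonies, so there is no need to change their care.

If you'd like a record, photograph an edge beside a ruler now and again in about a month under the same lighting. The rim should move outwards while staying roughly the same width. Growing colonies use more alkalinity and calcium, so keep those steady, at around 7 to 9 dKH and 400 to 450 mg/L.

It would only deserve a closer look if the paleness spread inwards into previously coloured tissue, or if you saw bare skeleton, peeling tissue or algae settling on the edge.

When you cut fragments for experiments, share the edge pieces evenly among treatments and take colour or fluorescence readings a centimetre or so behind the rim, so its natural paleness isn't scored as bleaching.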